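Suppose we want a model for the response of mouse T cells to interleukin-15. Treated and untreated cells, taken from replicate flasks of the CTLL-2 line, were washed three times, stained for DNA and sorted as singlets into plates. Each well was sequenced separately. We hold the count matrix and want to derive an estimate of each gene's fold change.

Begin by listing what can enter a well. With blood, an anucleate red cell can accompany the sorted cell, so a gene's expected count is N[(1 − f)p + fr]. Here N is depth, f is the red-cell share of RNA, and p and r are the gene's proportions in leukocyte and red cell. Variation in f is what justifies a globin covariate.

CTLL-2 cultures contain no red cells, so f = 0 and the expectation reduces to Np. Taking logarithms gives the ordinary model, log(expected count) = log N + baseline + treatment. Fit it with flasks as replicates, and exponentiate the treatment coefficient to obtain the fold change.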